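What a living thing went through last week can determine what you measure today. Plate heart fibroblasts thinly, and days later a standard hormone dose releases less calcium than it does in dense cultures. We don't know the reason.

Or take Acinetobacter from still and shaken starter cultures, and match their densities exactly. The still ones lay down more biofilm, probably because signals from their neighbours have prepared them. Both times, an identical test inherits an earlier difference. Now try a case.

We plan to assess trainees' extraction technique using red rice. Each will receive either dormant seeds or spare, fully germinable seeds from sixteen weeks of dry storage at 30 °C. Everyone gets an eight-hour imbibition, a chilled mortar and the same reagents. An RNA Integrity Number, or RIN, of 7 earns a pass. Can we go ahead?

We have standardised everything except where the material has been. The storage cabinet does here what plating and shaking did there, though by no shared mechanism. Any trace it leaves in the RNA will be marked as the trainee's work.

And in red rice it does leave one. Those months of afterripening bring RIN down from 8–9 to roughly 6–7, probably partly through damage. The seeds germinate beautifully, but eight hours of soaking won't restore the number, so careful trainees could fail. Give everyone the dormant lot, after checking it yourself. If you must use both, have each trainee extract both side by side, and set separate pass marks from a pilot, expecting them to lie about two units apart.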